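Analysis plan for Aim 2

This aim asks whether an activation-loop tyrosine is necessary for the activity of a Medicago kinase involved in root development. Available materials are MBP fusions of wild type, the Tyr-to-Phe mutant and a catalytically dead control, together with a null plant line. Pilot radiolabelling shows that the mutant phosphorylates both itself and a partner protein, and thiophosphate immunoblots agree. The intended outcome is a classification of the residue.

Both pilot readouts share one fusion partner, so their agreement cannot separate the mutation's effect from that of MBP. A tag can change a mutant's apparent activity without disabling wild type. Because support for this is limited, we will test it directly.

The primary comparison will therefore be across formats. All three proteins will be prepared concurrently with MBP and with GST, and aliquots will be cleaved and freed of tag. Both phosphorylation reactions will be measured at equimolar kinase within the linear range. The endpoint is R = (mutant rate − dead rate)/(wild-type rate − dead rate), calculated per format.

Consistently retained activity will be classified as tolerance, and R consistently near zero as an in vitro requirement. Format differences exceeding those between independent preparations will be classified as construct dependence, prompting aggregation, stability and loop-phosphorylation measurements. Cleaved protein will not automatically prevail, since expression history may persist.

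Native-promoter complementation will be compared with wild-type rescue at similar protein levels. Failure to rescue will not alone establish a catalytic defect.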